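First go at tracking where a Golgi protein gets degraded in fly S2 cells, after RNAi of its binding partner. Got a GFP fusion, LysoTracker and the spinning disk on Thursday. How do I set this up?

I'd image control and knockdown cells with and without lysosomal protease inhibitors, since lysosomes are the likeliest destination. Acid quenches GFP, so add bafilomycin dishes too, or you could miss delivery altogether.

- Start RNAi four days ahead, or move the booking if that's no longer possible. Give a million cells 10 to 15 µg dsRNA in serum-free medium for 45 minutes, then add complete medium. Use lacZ as the control, since GFP dsRNA would silence your fusion.
- Keep expression low, because excess Golgi protein can reach lysosomes anyway.
- On Thursday, treat for 4 to 6 hours with DMSO, 100 nM bafilomycin A1, or 100 µM leupeptin plus 10 µM E64d.
- For the last hour, settle cells on glass coated with 0.5 mg/ml concanavalin A. Add 50 nM LysoTracker Red for the final 15 minutes.
- Take z-stacks of about 30 cells per condition at room temperature with identical settings. Fly Golgi normally appears as scattered dots.

Bafilomycin abolishes LysoTracker staining, so preload those dishes with red dextran on Wednesday and chase overnight. More GFP in labelled compartments after knockdown supports lysosomal delivery. An ER pattern suggests proteasomal disposal, which you can test with 10 µM MG132 for four hours.

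Save cells to confirm knockdown and blot for GFP, as a free GFP band also points to lysosomes. Check that blot without bafilomycin if the drug leaves GFP in the Golgi, since prolonged treatment can stall proteins there, though a few hours in S2 cells may not.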